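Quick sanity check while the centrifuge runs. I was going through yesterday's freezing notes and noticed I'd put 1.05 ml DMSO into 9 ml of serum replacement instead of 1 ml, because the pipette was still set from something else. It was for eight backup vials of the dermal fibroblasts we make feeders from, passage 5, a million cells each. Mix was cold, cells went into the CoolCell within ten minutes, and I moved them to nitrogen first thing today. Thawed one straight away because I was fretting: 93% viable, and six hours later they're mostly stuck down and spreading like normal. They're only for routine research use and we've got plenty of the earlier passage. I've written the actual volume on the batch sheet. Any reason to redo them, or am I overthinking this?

There's no reason to redo them. You had 1.05 ml in a total of 10.05 ml, which is about 10.4% DMSO instead of 10%, and fibroblasts comfortably tolerate that difference. Your test thaw confirms it, with 93% viability and normal attachment and spreading.

You've already recorded the actual volume, so just add the thaw result and change the inventory to seven vials. If you need feeders soon, keep growing the cells you thawed so that vial gets used.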